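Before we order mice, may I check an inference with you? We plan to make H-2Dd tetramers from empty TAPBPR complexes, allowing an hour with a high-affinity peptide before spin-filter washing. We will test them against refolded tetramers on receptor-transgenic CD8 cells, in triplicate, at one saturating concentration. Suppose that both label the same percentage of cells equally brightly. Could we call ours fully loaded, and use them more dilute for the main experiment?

You would be judging the completeness of a reaction with a readout that is already at its ceiling. When a ligand must oust a bound partner, the conversion can be far from finished at the time you stop it. A large dose of the product hides this, because the converted fraction is enough to fill every target.

Your transgenic cells could thus look identical with either reagent while yours still carried TAPBPR, which the filter cannot remove until it detaches. On dilution, yours would fade first, and you might undercount the response in your mice.

A match would therefore not establish full loading. TAPBPR loosens peptide binding, and H-2Dd exchanges so slowly that even your strong binder will leave chaperone in place after an hour. Expect an EC50 about 2.5 times that of a fully loaded preparation.

Leave the tetramers overnight at 4 °C with tenfold more peptide than monomer, on a molar basis, and then block and wash. Confirm by SDS-PAGE, against a sample given no peptide, that the TAPBPR band at 45–50 kDa has disappeared. Then choose your working dilution from a full titration of that batch.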